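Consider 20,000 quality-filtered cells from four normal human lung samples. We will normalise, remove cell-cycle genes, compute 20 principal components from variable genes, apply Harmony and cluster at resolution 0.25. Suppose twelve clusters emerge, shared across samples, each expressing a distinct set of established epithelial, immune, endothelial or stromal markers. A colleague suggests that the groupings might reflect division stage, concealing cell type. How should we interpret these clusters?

My first question is what a sample must be like for division stage to dominate its clustering. The concern, and the usual corrections for it, come largely from cultured lines, activated lymphocytes, embryos and tumours. In such material many cells are cycling, and they are often otherwise similar, so phase can be one of the largest sources of variation.

Normal lung, which I take to be adult, has neither property. It turns over slowly, and I would roughly expect a few percent of cells at most to be in S, G2 or M. Meanwhile, a macrophage, an alveolar epithelial cell and a fibroblast differ in hundreds to thousands of genes. Those differences should dominate the first 20 components.

Could a cycle signal survive removal of the cell-cycle genes? It could, because other genes covary with them, and Harmony would preserve a signal shared across samples. But to conceal identity, it would have to outweigh lineage differences in a large share of the cells. I would then see clusters with mixed lineage markers, united by genes such as MKI67 and TOP2A. Instead, each cluster has its own established markers. At most, I would expect a small pocket of proliferating macrophages or T cells, which plotting those two genes from the unfiltered matrix would reveal.

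I would therefore interpret the twelve clusters as real cell types or broad families of types, and name them from their markers. Resolution 0.25 is coarse, so some will contain related subtypes, but division stage is not a credible explanation for these groupings, and no further cell-cycle correction is needed.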